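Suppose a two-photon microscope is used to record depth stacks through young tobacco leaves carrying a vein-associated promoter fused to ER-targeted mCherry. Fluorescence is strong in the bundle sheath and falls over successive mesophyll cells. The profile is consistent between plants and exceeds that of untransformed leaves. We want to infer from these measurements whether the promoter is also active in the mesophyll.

Write each cell's reporter signal as F = E + M, where E is ER protein and M is free mCherry that missed the ER. E generally stays where it was made, whereas M can cross plasmodesmata. A neighbor with E = 0 can therefore fluoresce reproducibly, so F cannot establish expression. Because E outlines a dark nucleus while M fills nucleus and cytoplasm, take thin, magnified sections through mesophyll nuclei, exposing for them. Count only cells with clear E. Cells showing M alone are probable recipients, although weak expression remains possible.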